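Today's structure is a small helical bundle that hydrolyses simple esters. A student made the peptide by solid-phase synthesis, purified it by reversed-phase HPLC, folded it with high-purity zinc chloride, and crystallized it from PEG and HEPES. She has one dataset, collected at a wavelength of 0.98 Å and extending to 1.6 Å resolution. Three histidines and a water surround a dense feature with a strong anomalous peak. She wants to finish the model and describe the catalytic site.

Before we put an atom there, let's ask which metals this molecule has ever met. An enzyme made in a cell can pick up metal from its host and keep it. An M17 aminopeptidase from E. coli, for instance, can apparently hold manganese through EDTA treatment and crystallization with zinc. Manganese also gives an anomalous peak near 1 Å, and it refines quite happily as slightly depleted zinc. For such a protein, you would want a fluorescence spectrum and data on both sides of the zinc edge before naming the element.

But her peptide came off a synthesis resin. There was no host to load the site, and it folded with zinc as the only metal on offer. She should model zinc, using the data she already has. Let's go through it.

First, she processes the data with Friedel mates separate and refines the peptide. Second, she uses those phases to calculate an anomalous difference map, and places zinc where its peak coincides with the ordinary difference density. Third, she builds the ligands, turning each histidine ring so that a nitrogen faces the ion, and adds the water. Fourth, she refines with zinc scattering factors for her wavelength, expecting distances of about 2.0 to 2.1 Å to nitrogen and oxygen.

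Fifth, and this deserves most of her attention, she compares the zinc's B-factor with those of the atoms holding it. They should be similar. If the zinc's is much higher, or there is negative density on the ion, she refines its occupancy, because a site need not be full. Finally, she checks that the residual map is flat and writes down the coordination geometry, the distances and how the sample was prepared.

She can then report a zinc site without another trip to the synchrotron.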